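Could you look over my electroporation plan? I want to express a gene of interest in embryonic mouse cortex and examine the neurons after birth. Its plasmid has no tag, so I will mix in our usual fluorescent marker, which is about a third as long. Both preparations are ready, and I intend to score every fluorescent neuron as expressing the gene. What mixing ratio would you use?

Match the plasmids' lengths first, because balancing copy numbers will not make that marker reliable. Smaller DNA appears to penetrate farther from the ventricle, so your marker can label deeper, earlier-born neurons that lack your gene. The larger construct favors superficial, later-born neurons, although dilution would suggest otherwise.

Pad the marker with neutral DNA, confirm comparable supercoiling on an uncut gel, and mix one to one, up to about 4 µg/µL total. The evidence comes from few animals, so verify co-expression by staining for your protein throughout the labeled band.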